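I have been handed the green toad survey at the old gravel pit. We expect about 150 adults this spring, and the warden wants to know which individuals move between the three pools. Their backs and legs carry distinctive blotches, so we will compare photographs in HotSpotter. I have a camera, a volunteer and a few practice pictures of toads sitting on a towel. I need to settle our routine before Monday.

What will the software see in those pictures? Every wart casts a shadow, even on a dry toad in shade, and shadows can be matched as though they were pigment. Folded legs also hide blotches. Putting the toad underwater should remove most shadows and gloss, but a swimmer changes pose constantly, so I need restraint too.

I will rinse each toad separately. My volunteer will hold its ankles and submerge it briefly, back upwards, in a plain tub of shallow, clean, amphibian-safe water. The hind legs should be eased backwards, untwisted and still slightly bent, with the shin markings uncovered. Once the water settles, I will shoot square to the back, under an umbrella and without flash. In HotSpotter, I will select the entire animal, always facing the same way.

Support for this comes from agile frogs indoors, so I must check it on toads. I will search verified recaptures against a full-sized catalogue and count the fraction of true matches falling outside the top 1, 10 and 20. That tells me how many candidates to inspect.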